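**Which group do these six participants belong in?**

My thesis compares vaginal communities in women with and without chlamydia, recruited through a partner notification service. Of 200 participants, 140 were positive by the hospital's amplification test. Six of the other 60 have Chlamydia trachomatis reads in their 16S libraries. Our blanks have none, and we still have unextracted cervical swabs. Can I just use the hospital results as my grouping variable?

Retest those six first, because most may well be infected. The hospital assay's excellent detection limit cannot help when a swab misses the organisms.

Among negatives, the expected infected proportion is p(1−Se)/[p(1−Se)+(1−p)Sp]. Your prevalence (p) is about 0.7. Assuming clinical sensitivity (Se) of 0.95 and specificity (Sp) of 1, you get roughly 10%, or six women. Try other sensitivities too, but you do not need contamination to explain this.

Check that your classifier recognizes the chlamydial variants across all libraries, and that the six were not beside high-burden wells. Then extract their cervical swabs separately and do replicate C. trachomatis qPCR. Evidence on how often such cases confirm is sparse, so add blanks and some women negative on both tests. If those women amplify just as often, you have not confirmed anything.

Count confirmed participants as infected, and show the results under both sets of labels. Reads should broadly increase with qPCR load. Do not demote hospital positives who lack reads, as 16S misses many infections.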